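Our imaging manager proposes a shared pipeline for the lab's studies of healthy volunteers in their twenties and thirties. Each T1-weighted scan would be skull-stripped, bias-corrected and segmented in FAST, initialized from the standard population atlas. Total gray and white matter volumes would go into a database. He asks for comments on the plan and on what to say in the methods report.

Replace the atlas step, since MNI initialization matches manual labels worse than no priors do. Segment without priors first, average the aligned tissue maps by decade of age, then resegment with each person's matching averages registered and active throughout (`-A`, `-a`, `-P`). Averaging atlas-seeded output would retain some error.

The report can safely say that this approach improves gray matter overlap over prior-free FAST, with no clear white matter gain. Calling the atlas inherently biased would overreach, as registration or tissue definitions could be responsible. Approve the pipeline with that replacement.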